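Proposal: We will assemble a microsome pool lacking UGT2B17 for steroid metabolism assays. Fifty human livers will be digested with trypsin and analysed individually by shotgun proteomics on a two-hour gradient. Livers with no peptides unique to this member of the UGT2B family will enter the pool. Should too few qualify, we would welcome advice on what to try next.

Review: The entry criterion assumes that a sample without the target gives a reading of nothing. Wherever a measurement has background, true negatives can fail that test, however many are screened. Livers lacking this gene may still yield several of its unique peptides, possibly from carryover or from misassigned spectra of other UGT2B enzymes. You would discard the very donors you need, and even a two-peptide threshold could count them as positive.

Before buying more tissue, reanalyse the runs. Keep peptides matching UGT2B17 alone, and take the residues they cover in any liver as the scorable region. Plot each liver's percentage coverage of that region against its mean count for a fixed set of non-overlapping exclusive peptides, ideally including a known deletion donor. If two groups appear, cut in the gap. Nearly complete coverage with strong signal means present, while patchy coverage with trace signal means probably absent. Keep the runs separate, because in a mixed tandem mass tag batch negatives too can look almost fully covered. Leave out intermediate livers, confirm representative calls with a specific antibody, and build the pool from the patchy, faint group.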